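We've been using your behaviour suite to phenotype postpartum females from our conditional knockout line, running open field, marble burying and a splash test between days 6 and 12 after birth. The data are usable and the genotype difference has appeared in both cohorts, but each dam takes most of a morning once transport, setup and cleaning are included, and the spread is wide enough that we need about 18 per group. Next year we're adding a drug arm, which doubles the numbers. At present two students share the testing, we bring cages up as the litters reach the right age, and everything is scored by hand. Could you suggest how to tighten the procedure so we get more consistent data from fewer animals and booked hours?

The biggest saving should come from testing dams in parallel on fixed postpartum days. Set up timed matings in batches so litters arrive together, and book one session per batch, for example on day 8 at the same hour. Days 6 to 12 span considerable changes in maternal behaviour, so this should also reduce the spread.

Bring four dams up together, acclimate them for an hour while you set up, and run them in four screened arenas under one camera. Use ten minutes of open field, thirty of burying and five of splash test, with equal rests with the litter between tests. Put the splash test last, since sucrose on the coat affects later behaviour. Prefill burying cages with a weighed amount of bedding, about 5 cm deep. Give each dam a fixed 30 minutes alone there before adding marbles, with pups kept warm out of earshot. Pup presence can nearly abolish burying, hiding any drug-induced decrease.

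Standardise litters to about six pups where possible, use tunnel handling, and balance genotype and treatment within every batch. Ideally, one student handles the animals while the other scores coded recordings. Free software such as ezTrack handles open field, and marbles can be counted from photographs.

Before booking, reanalyse your existing cohorts for effects of tester, postpartum day, separation time and litter size to see which matters most. Choose the test with the largest standardised genotype effect as primary, and consider dropping the weakest. Pilot the drug in lactating dams, since they may respond to doses that do nothing in virgin females. Budget for 18 per group until a batch confirms lower variance, since detecting drug rescue often needs more animals.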